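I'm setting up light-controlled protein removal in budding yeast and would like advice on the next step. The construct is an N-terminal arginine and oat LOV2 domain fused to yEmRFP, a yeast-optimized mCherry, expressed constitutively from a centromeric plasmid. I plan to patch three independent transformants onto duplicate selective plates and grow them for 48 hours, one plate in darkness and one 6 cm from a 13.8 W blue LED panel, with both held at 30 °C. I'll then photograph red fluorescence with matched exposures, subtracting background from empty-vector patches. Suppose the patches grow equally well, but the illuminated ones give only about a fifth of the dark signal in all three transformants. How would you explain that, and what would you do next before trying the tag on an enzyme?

The most likely explanation is that light triggers degradation of the fusion through the N-end rule pathway. Next, I would measure how quickly the protein disappears and whether its loss requires Ubr1.

An exposed N-terminal arginine is recognized by the ubiquitin ligase Ubr1. Blue light loosens the terminal helices of LOV2, which can make that arginine accessible and send the whole fusion to the proteasome. Agreement among three transformants and equal growth argue against a clonal oddity or simply having fewer cells.

Two days of illumination does raise the question of bleaching. However, mCherry absorbs blue light weakly, and a panel like this probably delivers roughly a few milliwatts per square centimetre, far below typical microscope excitation. The growing patches also keep making fresh protein. Some dimming is possible, but bleaching is unlikely to remove 80% of the signal.

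Grow liquid cultures in darkness, move half into the light, and immunoblot for mCherry at intervals over about four hours. Adding cycloheximide to a parallel light and dark pair will give you half-lives. Repeat this in a ubr1 deletion strain, where the light-dependent loss should largely disappear.

These measurements matter because a two-day endpoint says little about response time, and a fifth of the normal amount is enough for many enzymes to sustain growth. If removal is reasonably fast, choose an enzyme that tolerates an N-terminal fusion and whose abundance limits its phenotype.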